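Look at a platelet given a little myosin inhibitor, and you might say that the drug has done nothing. It spreads normally and its actin lines up. Yet its pulling force has dropped sharply. Probably very little motor activity is needed to build a cell that looks right.

You could misjudge a yeast transport mutant just as easily. Cargo still reaches its peroxisomes, because the carrier protein is in large excess. Cut the carrier to a level that normal cells tolerate, and the defect appears. In each case, what we watch stays at its ceiling while what we care about falls.

Now try a genetic selection.

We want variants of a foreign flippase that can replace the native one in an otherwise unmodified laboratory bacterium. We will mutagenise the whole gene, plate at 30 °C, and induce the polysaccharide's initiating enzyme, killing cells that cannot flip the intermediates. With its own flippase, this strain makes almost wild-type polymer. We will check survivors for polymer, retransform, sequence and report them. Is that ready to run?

Notice that we judge performance by staying alive in one setting. An undemanding test gives the barely adequate the same mark as the excellent. Our colony is the well-shaped platelet, and our induced strain may be as forgiving as the carrier-rich yeast. We would report replacements that cannot do the job.

Variants rescued this way often fail once the initiating enzyme is under native control. But wasn't the yield almost normal? Yes, with a good flippase. If later steps cap that yield, it could conceal a much larger difference in precursor supply, though this remains untested.

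So here we tighten the test by restoring native expression. In that background, keep an inducible native flippase switched on while inserting each variant at the native locus. Plate dilutions with and without inducer, and score colony number and size. Test every variant, prepared for most to fail. From those that pass, delete the inducible copy and confirm that they still make polymer.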